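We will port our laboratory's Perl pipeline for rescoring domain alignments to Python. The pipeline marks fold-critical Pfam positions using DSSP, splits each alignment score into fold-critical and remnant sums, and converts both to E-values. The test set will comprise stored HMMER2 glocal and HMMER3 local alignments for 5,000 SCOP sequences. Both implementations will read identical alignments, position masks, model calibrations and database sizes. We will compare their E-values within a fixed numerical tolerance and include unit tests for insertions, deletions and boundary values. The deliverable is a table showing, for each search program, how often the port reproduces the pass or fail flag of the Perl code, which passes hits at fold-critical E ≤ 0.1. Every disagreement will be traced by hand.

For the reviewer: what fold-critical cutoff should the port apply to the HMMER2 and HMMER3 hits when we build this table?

The table measures whether two implementations give the same flag for the same input. A flag depends on both the computed E-value and the cutoff, so any difference in cutoff would register as a disagreement even if the port were perfect. Every hit lying between the two thresholds would then be sent for hand tracing with no bug to find.

There is a reasonable temptation to treat the programs separately. HMMER2 glocal and HMMER3 local alignments have different score distributions, and a fold-critical E-value of 0.1 need not imply the same error rate in both. That would matter if the proposal compared their sensitivity or claimed to identify true SCOP relationships. Here, each program's hits are compared only between Perl and Python, and the results are reported separately. Any statistical imperfection in the original threshold is part of the behavior being reproduced.

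Matching flags could also conceal faulty arithmetic, since a hit far from 0.1 can have a badly wrong E-value and still fall on the correct side. The direct comparison of E-values already covers this, and the insertion and deletion tests address the likeliest way of assigning scores to the wrong sum. Conversely, differences in alignments, DSSP masks, calibrations or database sizes could produce disagreements unrelated to the rescoring code, but all four are held identical.

Rounding could still flip a hit lying almost exactly at the threshold while its E-values agree within tolerance. I would expect such cases to be rare, and the planned tracing will identify them. The boundary tests should likewise catch a strict inequality written in place of an inclusive one.

The port should apply fold-critical E ≤ 0.1 to both the HMMER2 and HMMER3 hits, exactly as the Perl code does. I am confident that this is the right choice for the stated deliverable, and I recommend proceeding as proposed.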